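A loop that tolerates a small dye may not tolerate a whole fluorescent protein. In sensors built from hinged binding proteins, such insertions can work less often than fusions at the ends, probably because they interfere with folding or closure.

Ends are not always safe either. A light-driven ion pump expressed in frog egg cells can lose its current when even a small tag is attached to its C terminus. Both measurements describe the protein together with its attachment.

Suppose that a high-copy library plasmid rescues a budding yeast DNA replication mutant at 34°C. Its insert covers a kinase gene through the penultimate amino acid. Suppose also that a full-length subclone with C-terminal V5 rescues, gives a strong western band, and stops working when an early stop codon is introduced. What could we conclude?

Both positive results involve appendages, and any appendage may alter a protein's interactions. The vector-encoded tail and V5 correspond to the sensor's insert and the pump's tag. Those attachments impair function, but a changed kinase terminus can instead confer suppression, by an unknown mechanism. The tag can thus repeat the junction's effect and make the normal gene seem sufficient. The blot and early stop cannot distinguish these possibilities.

We could conclude only that the tested constructs suppress. To go further, sequence and translate across both junctions, then express the full-length, untagged gene from the same vector with its native promoter and 3′ UTR. Plate it with both rescuing constructs and empty vector. Attribute rescue to extra wild-type kinase only if it performs comparably.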